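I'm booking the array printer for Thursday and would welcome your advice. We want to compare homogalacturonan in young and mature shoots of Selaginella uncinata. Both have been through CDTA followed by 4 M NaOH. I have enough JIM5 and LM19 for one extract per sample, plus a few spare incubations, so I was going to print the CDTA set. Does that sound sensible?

Print the NaOH set first, and probe it with both antibodies. Spikemoss homogalacturonan is released mainly by alkali, so CDTA alone could make both ages look nearly empty. Although NaOH removes methyl esters, JIM5 can still detect the extracted polymer, and LM19 will reveal unesterified material it misses.

Few spikemoss species have been examined, so use your spare incubations on matching CDTA samples. Compare unsaturated spots at equal starting wall mass, calculating NaOH signal / (CDTA signal + NaOH signal). Omit CDTA thereafter only if that value stays close to one.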